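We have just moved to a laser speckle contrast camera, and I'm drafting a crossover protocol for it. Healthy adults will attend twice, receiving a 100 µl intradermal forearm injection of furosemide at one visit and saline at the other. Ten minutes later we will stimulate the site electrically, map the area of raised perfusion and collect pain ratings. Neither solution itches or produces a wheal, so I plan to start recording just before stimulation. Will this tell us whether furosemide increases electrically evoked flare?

Start recording before the needle goes in, and add sites that are injected but never stimulated. Vessels can dilate through nociceptor activity too weak to feel, or through direct action of the solution. Your planned baseline could therefore already contain a flare, and a different one at each visit.

On laser Doppler maps, 100 µl of saline yields roughly 3 cm², and 1 mg of furosemide about twice that. A speckle camera also detects perfusion changes, although its areas may differ. The supporting evidence is slim and varies between groups, so establish the sizes on your camera.

1. At each visit, inject the day's solution into both forearms and stimulate only one. This supplies all four conditions. Randomise the visit order.
2. Record a field of about 25 cm² before injection, every minute for the next ten minutes, and throughout the stimulation period on both arms.
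3. Use each preinjection image to set a cutoff of mean pixel value plus two standard deviations. Flare area is the connected pixel count above that cutoff around the injection, times the area of one pixel. Log itch and wheal as their own outcomes.
4. Plot each person's furosemide-minus-saline difference at the unstimulated sites. Ideally, repeat with a second dose to see whether the difference grows.
5. Subtract that difference from the corresponding difference at the stimulated sites. The remainder estimates the interaction, though imperfectly, because overlapping flares may not sum. Let its variability in a pilot determine recruitment.
6. Compare pain only between injected sites at identical delays. Saline itself can roughly halve electrical pain a minute after injection, with recovery expected by about 25 minutes.

If an effect remains, try a pH-matched vehicle and an anaesthetised site before proposing a mechanism. The furosemide solution is alkaline, and increased perfusion alone does not prove neural involvement.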